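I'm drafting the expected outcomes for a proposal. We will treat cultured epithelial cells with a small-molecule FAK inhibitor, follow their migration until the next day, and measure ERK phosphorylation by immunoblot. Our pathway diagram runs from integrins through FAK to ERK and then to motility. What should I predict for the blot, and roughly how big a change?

Allow for an increase as well as a decrease or no change. The diagram suggests a fall, but 10 µM PF-573228 lifts phospho-ERK in subconfluent Caco-2 cells in serum by roughly half at one hour and to about twice control at a day, when FAK-pY397 is reduced. Findings vary among labs, and the same treatment lowers phospho-ERK in H1688 cells, so make finding the direction your first aim.

Use the same dose, density and serum as for migration. Lyse at about an hour and at the endpoint, with vehicle at each time, and measure phosphorylated over total protein for both kinases. Then set out these readings:

- If both signals fall, the usual prediction holds at those times.
- If pY397 falls and phospho-ERK rises, the drug is inhibiting FAK. Use a dose series and an unrelated inhibitor or knockdown before assigning the rise to FAK.
- If only pY397 changes, ERK may be buffered, independent of FAK or changing undetectably.
- If pY397 doesn't fall, establish inhibition first.

In the proposal, make reduced pY397 your criterion for successful treatment.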